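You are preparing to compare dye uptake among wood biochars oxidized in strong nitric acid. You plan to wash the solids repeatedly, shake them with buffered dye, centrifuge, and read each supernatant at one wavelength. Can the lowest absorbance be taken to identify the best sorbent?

Not by itself. Even washed, these chars can brown the liquid, presumably through surface breakdown, and can red-shift some dyes. Browning masks adsorption, whereas shifting mimics it and survives blank correction.

Run each char through the assay without dye, centrifuge, and verify the pH. Spike part of the liquid with known dye and use the remainder as the blank. Compare blank-subtracted scans of the spike and test supernatant with dye in buffer. Quantify and rank only chars whose measurable bands all match in position and shape and whose spike reads correctly.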